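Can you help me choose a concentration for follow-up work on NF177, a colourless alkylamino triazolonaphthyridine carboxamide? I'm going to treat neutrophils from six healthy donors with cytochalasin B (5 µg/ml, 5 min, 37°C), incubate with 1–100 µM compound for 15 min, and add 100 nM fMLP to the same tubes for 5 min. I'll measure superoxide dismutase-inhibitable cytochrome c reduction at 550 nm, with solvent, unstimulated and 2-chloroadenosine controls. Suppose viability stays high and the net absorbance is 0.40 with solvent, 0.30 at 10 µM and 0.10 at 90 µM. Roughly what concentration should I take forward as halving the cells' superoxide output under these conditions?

Let's put the numbers on the board first. We have 25% inhibition at 10 µM and 75% at 90 µM, and we want a net absorbance of 0.20. On a logarithmic concentration axis, that lies midway, at the square root of 10 × 90, or 30 µM. Both points also fit an ordinary inhibition curve with a Hill slope of one.

Now imagine that 30 µM later proves not to halve production, although every control behaved. The step we would suspect is detection. NF177 remains in the tube, so it could intercept superoxide before cytochrome c does, and neither the dismutase nor the 2-chloroadenosine control would reveal that.

How good a scavenger would it need to be? Cytochrome c is normally present at tens of micromolar and reacts with superoxide at roughly a million per molar per second. To take half the flux at 30 µM, NF177 would need a comparable rate constant, and it would have to cope with around 20 µM superoxide, assuming a 1 cm path. An alkylamino heteroaromatic carboxamide has no quinone, catechol, nitroxide or redox-active metal to suggest such chemistry. Scavenging on that scale is unlikely.

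Could it disturb the reporter directly instead? A colourless compound contributes essentially nothing at 550 nm, and any steady absorbance or direct cytochrome reduction is subtracted using matched dismutase tubes. Hiding signal by reoxidising the cytochrome would require oxidant activity that this structure gives us little reason to expect. High viability also argues against simple cell loss.

So we should take forward about 30 µM, refined by the fit to your full concentration series. That is the concentration expected to halve superoxide output in cytochalasin B-treated neutrophils, with 15 min of preincubation and a 5 min challenge with 100 nM fMLP.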